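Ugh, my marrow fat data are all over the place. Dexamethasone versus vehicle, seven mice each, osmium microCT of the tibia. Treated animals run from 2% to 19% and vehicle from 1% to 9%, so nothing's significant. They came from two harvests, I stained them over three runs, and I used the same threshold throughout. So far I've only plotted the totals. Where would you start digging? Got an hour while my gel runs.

Start by splitting each tibia into regions. Distal fat is abundant and relatively unresponsive, so its variation can bury a dexamethasone effect near the knee. I would spend the hour like this:

- Take ten minutes to replot the totals by staining run and harvest, marking sex, age and cage. If vehicle values shift with the run, suspect staining or scanning. If they shift with harvest, suspect the animals or fixation.
- Give twenty minutes to the slices from the highest and lowest bones. A stained rim with an empty centre suggests poor penetration, while broken ends can lose marrow. So can a split proximal cortex, a rare fault possibly linked to long storage or air transport. If you see one, check every bone and use only intact ones for proximal and total fat. Residual mineral or fat outside the cortex inflates the signal.
- Use the rest to start measuring a fixed proximal region, say the 2 mm below the growth plate, normalised to marrow volume.

While the scans are open, compare the intensity of the distal fat and background across runs. One threshold only works if those are similar. Otherwise, reset it by the same rule for each run, blind to treatment.

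If both groups appear in each batch, include batch in the model. If treatment and batch coincide, statistics cannot separate them. Exclude bones only for documented technical faults, and fall back on histology of the other legs if you kept them. The spread may also be real, in which case use it to size the next cohort.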